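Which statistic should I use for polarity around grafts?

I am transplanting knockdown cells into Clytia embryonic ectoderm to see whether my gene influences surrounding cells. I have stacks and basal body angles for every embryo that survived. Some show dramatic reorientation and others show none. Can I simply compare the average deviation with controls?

**Best answer:** Sort by integration before averaging. A badly incorporated graft can act as an aboral pole, redirecting distant cells without any knockdown. Have someone blind to the angles examine three-dimensional actin images of uncompressed embryos. Set aside grafts that stick out, form rosettes or have collars of elongated cells, and report their frequency per treatment.

Compare the remainder with matched controls on each side of the graft. Core polarity knockdowns appear to reverse only aboral neighbours, and a nearby Wnt3 source can hide this. Evidence is slim, so verify your effect by single-blastomere injection.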